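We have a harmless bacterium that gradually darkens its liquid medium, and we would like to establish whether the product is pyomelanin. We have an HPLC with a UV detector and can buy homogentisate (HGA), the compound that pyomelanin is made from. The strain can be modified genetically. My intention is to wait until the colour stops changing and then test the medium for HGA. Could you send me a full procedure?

Start collecting well before the colour stops changing. In *Aeromonas media* WS, shaken in LB at 30°C, HGA rises to a maximum in about a day and is beyond detection after two, while darkening takes three. Your strain may keep a different schedule, but a similar loss would make your final sample falsely argue against pyomelanin.

1. Sample every 6 to 12 h, from uncoloured medium through to full darkness.
2. Each time, centrifuge at 16,000 × g for 10 min and record the supernatant's absorbance at 400 nm.
3. Immediately add 100 µL of glacial acetic acid per mL, recentrifuge and store at −20°C. Also process a duplicate to which you have first added HGA.
4. Thaw the first visibly coloured sample, the last sample and the spiked duplicate. First colour is simply the best place to begin looking. Dilute each threefold with 10 mM acetic acid and filter at 0.45 µm.
5. Load 20 µL onto a 4.6 × 250 mm, 5 µm C18 column. Elute at 1 mL/min with 10 mM acetic acid and methanol, mixed 90:10, and monitor 290 nm. Include an HGA standard, and confirm m/z 167 by negative-ion mass spectrometry if you can get access.
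6. If HGA appears only early, locate its peak with the stored tubes and use that time from then on. If it appears in the last sample, late sampling will do for detection. If both are empty, make sure the spike came through and run the other tubes.
7. Before concluding either way, delete *hppD*, which encodes the HGA-forming enzyme, and put it back. Loss and return of both HGA and colour support pyomelanin.

The scientist replies, "Why does the HGA vanish in WS? Would your plan change if the explanation were wrong?"

Most likely it oxidizes rapidly and the products carry on polymerizing, though that is an inference. The plan would stay the same, because the series looks for HGA while it is present, regardless of what removes it. Begin sampling before you see any colour.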